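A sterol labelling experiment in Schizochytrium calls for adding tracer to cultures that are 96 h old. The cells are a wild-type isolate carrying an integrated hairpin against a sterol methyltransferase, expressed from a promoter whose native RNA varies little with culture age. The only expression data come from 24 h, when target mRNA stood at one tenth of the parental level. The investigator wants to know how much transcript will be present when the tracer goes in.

A knockdown measurement reflects the balance of transcript production and removal at one culture age. With R denoting normalised abundance, K(t) = 1 − R_shRNA(t)/R_parent(t), so here K(24) = 0.90.

Carrying that value forward requires the balance to hold, which a flat native promoter transcript cannot guarantee. In Schizochytrium, silencing wanes, possibly because there is no RNA-dependent RNA polymerase (RdRP) to amplify it. We therefore write K(96) = K(24) − L, where L is the loss.

Introducing an RdRP wins back around 20% at 96 h. Suppose that this gain equals the loss. If it is in percentage points, L ≈ 0.20 and K(96) ≈ 0.70. If it is proportional, 1.2 × K(96) ≈ K(24), giving 0.75.

Residual transcript is 1 − K, so plan for 25–30% of the parental level, up to three times the early amount.

Equating gain with loss is an assumption with thin support, and it should not be extended to other species. Vary L from 0.05 to 0.35 as a judgement range, and measure RNA at tracer addition if the interpretation depends on it.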